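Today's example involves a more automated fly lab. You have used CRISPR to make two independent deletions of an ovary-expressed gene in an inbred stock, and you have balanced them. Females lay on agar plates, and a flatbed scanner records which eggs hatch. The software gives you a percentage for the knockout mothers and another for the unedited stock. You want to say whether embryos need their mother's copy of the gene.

Now, unedited does not mean healthy. An inbred parent can be badly subfertile. The *bw; st* stock used in mutagenesis may hatch only about half its eggs, with many apparently never completing one mitosis. The evidence there is narrow, so test whichever stock you use. Your scanner gives the same score to an egg that never divided and an embryo that died hours later, so matching percentages can conceal different failures.

Why not just use balancer sisters? They can mask recessive background defects, and then you blame your deletion for too much. You need both controls.

First, mate unedited females, balancer sisters and females carrying both deletions to one wild-type stock. Pairing independent alleles covers unrelated lesions that they do not share.

Second, scan 300 to 400 eggs from each after 48 hours at 25°C, and subtract the unhatched fraction from one. Look at your controls before anything else. If they are far apart, scanning cannot demonstrate a partial maternal effect.

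Third, look inside. Take short collections, fix at roughly 50 and 90 minutes, and stain at least 150 eggs per cross with DAPI. The cycle is about 1 + log2(nuclei), so sixteen nuclei means cycle 5. Beyond cycle 8, estimate from nuclei at the periphery.

Fourth, run an ordinal logistic regression of cycle on the mother's genotype, allowing for collection time. Your three pairwise P values, from smallest upward, must pass 0.0167, 0.025 and 0.05. Stop at the first miss.

Fifth, and most important, see where the unedited embryos get stuck. Take embryos stuck there out of all three groups and rerun the model. Show both analyses and how much you removed.

Finally, ask whether the controls now agree while the knockout differs from each. That supports a maternal effect. If it looks like the parent, background remains enough. And if both defects strike at the same stage, you must outcross or rescue with a transgene.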